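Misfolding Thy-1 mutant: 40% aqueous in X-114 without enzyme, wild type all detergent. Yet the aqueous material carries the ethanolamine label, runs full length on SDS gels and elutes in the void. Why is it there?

Most likely it is still anchored but has formed soluble aggregates that bury the lipid, so the detergent cannot draw it into the detergent phase. That explains the void elution, while SDS dissociates the aggregates to give a full length band. Ethanolamine labels the anchor's core, however, so it proves anchor addition without proving that the lipid remains.

I would test it in this order:

1. Denature and repartition. Treat whole lysate with 3 M guanidine for 45 minutes at room temperature, dilute sixfold with cold buffer to about 0.6% X-114, and split beside a native sample. Movement into the detergent supports a buried anchor. Alternatively, heat the aqueous material in 1% SDS with DTT and dilute twentyfold into cold 2% X-114. Process wild type alongside, since both denaturants raise the cloud point.
2. Remove the aqueous phase thoroughly, since its 0.5 M guanidine can block PI-PLC. Dilute the detergent phase twelvefold in cold 0.1% X-114, digest half, and split again. Loss from the detergent confirms an intact GPI. If wild type also resists, wash again. Resistance in the mutant alone could reflect inositol acylation, which GPI-PLD tolerates.
3. If it stays aqueous after denaturation, look for lipid loss, which can leave both the label and gel mobility unchanged. Compare tritiated palmitate incorporation per unit of Thy-1 in each phase. If it is low, repeat the lysis with 1,10-phenanthroline after thoroughly washing away serum, a source of GPI-PLD.

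Also run a nonreducing gel, lysing in 20 mM N-ethylmaleimide, because Thy-1's cysteines could be crosslinking the aggregates. Until this is settled, don't score the 40% as unanchored.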